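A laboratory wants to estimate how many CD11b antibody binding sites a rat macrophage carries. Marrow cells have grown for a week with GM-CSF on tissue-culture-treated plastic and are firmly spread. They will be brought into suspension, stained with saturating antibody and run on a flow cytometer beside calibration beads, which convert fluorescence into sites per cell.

Limit Accutase to ten minutes at room temperature, then gently scrape the remaining cells and pool everything.

To see why, write background-corrected intensity as I = kNf, where N counts the original sites, k is signal per site, and f is the fraction surviving harvest. Beads supply k, so you obtain only Nf. Digesting at 37°C until cells release can lower f, probably through proteolysis, and N is then underestimated.

The evidence is limited and comes from mice, so estimate f as I(Accutase)/I(EDTA) in matched live-cell gates, scraping parallel dishes after 15 minutes in EDTA on ice. If f falls below one beyond replicate variation, digest less or use EDTA.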